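Size-exclusion chromatography is meant to reveal protein complexes by their bulk. Yet clean trimers of the synaptic scaffold gephyrin, mixed in plain buffer with a shortened form of its partner collybistin, show no complex. Larger gephyrin assemblies or brain lipids allow one to form, probably by favouring a supporting contact between gephyrin molecules.

In general, two components taken out of their surroundings may lose the support that lets them bind.

**Exercise**

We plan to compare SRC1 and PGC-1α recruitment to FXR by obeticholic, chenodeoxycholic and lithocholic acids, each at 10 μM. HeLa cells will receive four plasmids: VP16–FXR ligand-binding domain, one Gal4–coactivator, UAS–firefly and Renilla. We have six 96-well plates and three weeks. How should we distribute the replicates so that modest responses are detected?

**Solution**

Before counting wells, notice that this design also tests a pair apart from its usual assembly. Lost support weakens binding in every replicate alike, so averaging cannot recover it.

FXR corresponds to the gephyrin trimer, the coactivator to collybistin, and FXR's dimer partner RXR to the missing support. The cells' own RXR is probably too scarce. All six plates could agree that nothing recruits PGC-1α and that only obeticholic acid recruits SRC1, and both conclusions would be false.

This assay can need cotransfected RXR even though Gal4 binds the DNA, so spend the first week on a pilot. Per well, use 50 ng firefly reporter, 5 ng of each fusion and 1 ng Renilla. Compare no RXRα plasmid with doses around 5 ng, leaving it unfused and equalising DNA with empty vector. Test both coactivators with vehicle, a strong agonist and a weak one. Calculate induction against vehicle for the same mix, since RXR could shift the baseline. Then use the remaining plates for independent transfections, all at the lowest RXR dose that gives a clear, reproducible response.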